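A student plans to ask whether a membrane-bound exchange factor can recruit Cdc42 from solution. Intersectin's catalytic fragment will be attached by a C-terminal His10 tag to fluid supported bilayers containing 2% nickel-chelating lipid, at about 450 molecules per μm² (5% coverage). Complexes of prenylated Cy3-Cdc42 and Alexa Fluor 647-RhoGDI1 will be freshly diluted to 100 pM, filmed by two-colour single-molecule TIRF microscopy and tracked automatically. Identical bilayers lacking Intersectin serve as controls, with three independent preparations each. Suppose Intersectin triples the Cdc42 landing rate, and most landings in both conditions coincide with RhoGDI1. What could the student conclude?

A His10 tag binds several nickel-chelating lipids at once, holding a protein stably by one end while allowing it to diffuse and pivot on the bilayer. At 450 molecules per μm², Intersectin fragments are roughly 50 nm apart, several times their own size, and 95% of the surface remains free. TIRF illuminates only the region near that surface, so molecules that bind appear as trackable spots, while those in solution move too quickly to be followed.

Could the tether distort recruitment by holding Intersectin in an unsuitable orientation? A terminal attachment on an uncrowded, fluid surface should leave the Cdc42-binding face accessible. Any partial masking would reduce recruitment, so it would not explain a threefold increase. The control bilayers contain the same nickel lipid, which accounts for direct binding to that lipid. The attachment method therefore does not undermine the comparison.

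With the same concentration of complexes over both surfaces, the tripled landing rate shows that membrane-bound Intersectin promotes capture of Cdc42 from solution. Landings on control bilayers show that Cdc42 can also reach the membrane unaided.

The second colour identifies the form in which it arrives. Because most landings coincide with RhoGDI1 in both conditions, Cdc42 generally arrives still bound to its inhibitor, without first having to be released in solution. Incomplete labelling and bleaching would tend to make this fraction an underestimate. If Intersectin captured only free Cdc42, tripling the landings would have reduced the coincident fraction to a third or less.

The student can conclude that Cdc42–RhoGDI1 complexes can land on membranes intact, and that Intersectin's membrane-bound catalytic fragment is sufficient to enhance their recruitment, raising total Cdc42 landings about threefold under these conditions. The timing of subsequent RhoGDI1 release and nucleotide exchange is a separate question.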